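Quantitative PCR of newly made DNA is meant to tell us how strongly a replication origin fires. Yet it reads just one position on a peak. Delete some intervening DNA, and that position slides uphill, making the origin look stronger. Any comparison is vulnerable when its sampling point moves, which brings me to your proposal.

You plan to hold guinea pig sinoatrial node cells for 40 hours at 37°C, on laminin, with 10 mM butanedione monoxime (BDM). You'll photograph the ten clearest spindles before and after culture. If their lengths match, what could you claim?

Only that some long cells persist. Selecting by appearance lets your sampling point slide too: ten spindles may be typical at first, but the extreme upper tail later. That upward shift could conceal a fall in everything else.

Mouse cells give grounds for suspicion. For reasons unknown, they can shorten and round in BDM just as without it, while a few look untouched. With 20 µM (S)-nitro-blebbistatin, both length and spindle fraction can be maintained. Laboratories have had mixed results, however, and guinea pigs may need another dose.

Compare BDM, no drug, and (S)-nitro-blebbistatin at and around 20 µM in about three isolations. Let random coordinates choose wide fields at 0 and 40 hours. Measure lengths, count all cells to detect detachment, and claim preserved shape only if the spindle percentage holds up too.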